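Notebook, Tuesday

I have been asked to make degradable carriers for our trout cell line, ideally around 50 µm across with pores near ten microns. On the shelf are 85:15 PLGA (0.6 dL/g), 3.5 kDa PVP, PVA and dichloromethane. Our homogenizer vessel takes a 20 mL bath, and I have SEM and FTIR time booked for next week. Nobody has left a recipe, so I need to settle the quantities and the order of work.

I need to fix how much oil goes into the bath before anything else. My instinct is to use 0.2 mL, keeping dichloromethane under its solubility of roughly 1–1.5% so that the droplets set before the PVP leaks out. But that is 1% v/v, where an 80/20 PLGA/PVP blend gives submicron pores. Micron-scale pores need about 2–2.5%, a little beyond saturation, and they fade again from 3%. Perhaps the PVP domains need time to grow without having time to escape, though that is unproven.

My starting volume is therefore 0.02 × 20 mL = 0.4 mL. The window has little evidence behind it, and my vessel may behave differently, so I will run 0.3, 0.4, 0.5 and 0.6 mL. One finely pored batch alone would not tell me whether to go up or down.

For those batches, I will dissolve 80/20 PLGA/PVP at 200 g/L total, inject it into 0.5% w/v PVA, and homogenize at 10,000–13,000 rpm for one minute. They will evaporate overnight at room temperature before I freeze-dry them, wash out the PVP and sieve between 40 and 100 µm. FTIR will tell me whether the washing worked, and I will measure pores on several particles per batch by SEM.

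Assuming 2% holds up, I will keep it and move the blend toward 40/60 PLGA/PVP, which should bring the pores to around ten microns or more.

If they still need opening, I can etch in 0.25 M sodium hydroxide and ethanol (30/70 v/v) for 0.5–3 minutes, then dilute fiftyfold in water. I must use a timer, as five minutes can ruin the cores. Any batch made at the wrong ratio gets remade, since etching is an unreliable rescue.

Finally, I will seed the carriers and count cells per particle beside a smooth control. Good micrographs will not tell me whether trout cells attach.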